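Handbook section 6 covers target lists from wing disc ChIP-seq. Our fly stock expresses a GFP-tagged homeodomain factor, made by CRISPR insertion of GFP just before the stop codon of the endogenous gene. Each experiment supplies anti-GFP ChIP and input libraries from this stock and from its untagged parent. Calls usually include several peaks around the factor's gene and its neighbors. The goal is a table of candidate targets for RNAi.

Use the standard workflow, and keep the peaks near the factor's gene.

1. Record how the tag was introduced. A BAC or fosmid transgene adds copies of a long genomic interval, which can fill with suspect peaks despite controls and is then excluded by default. Our GFP sits in the endogenous gene, so the neighborhood has its normal copy number and needs no exclusion.
2. Call peaks against matched input, to account for uneven shearing and coverage.
3. Remove calls also enriched in the untagged parent, because these reflect recovery that does not depend on GFP.
4. Keep peaks supported across replicates, to reduce sampling noise. Apply the same thresholds everywhere.
5. Run motif discovery on the full retained set as a general quality check. Peaks near the tagged gene need no more motif support than any others.
6. Assign peaks to genes and rank them for RNAi. Include the factor and its neighbors if they pass. Transcription factors often bind their own loci, and knockdown can test whether the binding affects expression.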